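In Acinetobacter baumannii, some phages replicate in broth on strains whose agar lawns they leave untouched, or clear without forming plaques (separate, countable holes). Calling a strain resistant because plaques are absent therefore misses hosts. Growth curves can also miss replication: on mutants with a defective capsule (the cell's sugar coat), a phage can multiply over days without slowing early growth.

The cause is unknown. Capsule differences between agar and broth may matter, or infection may simply be too inefficient to form plaques.

Before calling a strain resistant, passage the phage with it in liquid. This reveals hosts that lawns miss, although many lawn-negative pairs stay negative.

1. Find an indicator strain on which the phage forms countable plaques. Indicators can be scarce and may differ from the propagation host. Without one, a negative result is uninformative.
2. Add 60 µl of overnight test culture to 6 ml LB broth with phage at 10^4 plaque-forming units (PFU)/ml, in triplicate.
3. Include controls with phage alone, test bacteria alone, and phage with a known host.
4. Shake at 180 rpm and 37°C for three days, transferring 1:100 into fresh LB daily.
5. Treat final samples with chloroform, or filter them if the phage is chloroform-sensitive, and count plaques on the indicator.

Without replication, two transfers leave at most about 1 PFU/ml. If titres far exceed this and the phage-only control, and bacteria alone give no plaques, record "replicates in liquid". If only one replicate amplifies, it may hold a mutant or contaminant, so first repeat from the original stock. If the phage vanishes but thrives on the known host, record "no infection detected" for that pair. If it also fails on the known host, troubleshoot the assay. If bacteria alone give plaques, they may carry their own phage, so identify the test plaques by PCR.

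Replication does not establish that a phage suppresses growth. One workable test of suppression compares optical density at 600 nm with and without phage, at one PFU per cell, for ten hours. Watch for clumping, which distorts readings.

Hidden replication occurs with several phages and clinical isolates. One phage also replicates weakly on some capsule mutants whose lawns look resistant, and on Acinetobacter baylyi, whose lawns it barely marks. Whether this extends to other genera, such as Klebsiella, isn't established, so check important negatives in broth there too.

Lawns remain right for counting and picking plaques on an indicator strain. When a purified phage forms discrete plaques on your strain, accept it as a host without passaging. When it does not, test in broth before deciding.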